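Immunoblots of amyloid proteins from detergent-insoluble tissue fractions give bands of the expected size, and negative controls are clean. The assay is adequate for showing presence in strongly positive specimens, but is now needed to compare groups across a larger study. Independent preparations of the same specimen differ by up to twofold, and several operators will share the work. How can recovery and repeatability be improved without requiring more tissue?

The likeliest source of variation is incomplete dissolution of the pellet, since many amyloids resist SDS and urea. Try 70 to 90% formic acid for 30 minutes at room temperature, with bath sonication in closed tubes. Dry with suitable acid trapping, redissolve in sample buffer, and neutralize any sample that turns yellow. If you already use acid, standardize its volume, contact time and drying.

Next come pellet loss and patchy deposits. Fix the buffer ratio and spin, for example 10 volumes and 100,000 g for an hour, keep each pellet in one tube, and leave a set volume behind when aspirating. Homogenize each specimen's whole allocation before dividing it, because neighboring pieces can differ substantially.

To locate the problem, have each operator prepare triplicates from pooled leftover homogenate and load each twice. Disagreement between duplicate lanes implicates blotting, while disagreement between preparations implicates extraction. If both agree, suspect tissue sampling. Re-extracting the residue shows what you are leaving behind.

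For the study, balance groups across operators and gels, and include a pooled extraction control and dilution series in each batch. Load equal starting tissue equivalents, since housekeeping proteins are unreliable in insoluble fractions. If the coefficient of variation stays above about 20%, assign extraction to one person or, if blotting is responsible, switch to a validated ELISA on neutralized extracts.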